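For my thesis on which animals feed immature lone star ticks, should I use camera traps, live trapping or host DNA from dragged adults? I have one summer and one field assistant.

I'd use host DNA, but drag nymphs too, since they reveal the larval meal. Report adult hits as "larval or nymphal meal", because larval host DNA can survive both molts. That's uncertain in lone stars, so check for repeatable two-host adults. Collect early in summer, aim for 150 to 200 per stage, and freeze them. Pilot 30 immediately with short-target assays and extraction blanks, expecting half or fewer to give a host. Host-specific retrotransposon qPCR is more sensitive than universal primers, but finds only what you target.

Add about ten cameras if you can borrow them. They show which hosts are available, though not which feed ticks.

Live trapping is better for tick burdens on raccoons or opossums, confirms nymphal hosts directly, and is your fallback if the pilot fails, so apply for permits now. It's laborious for two people and misses deer and turkeys, both major lone star hosts.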